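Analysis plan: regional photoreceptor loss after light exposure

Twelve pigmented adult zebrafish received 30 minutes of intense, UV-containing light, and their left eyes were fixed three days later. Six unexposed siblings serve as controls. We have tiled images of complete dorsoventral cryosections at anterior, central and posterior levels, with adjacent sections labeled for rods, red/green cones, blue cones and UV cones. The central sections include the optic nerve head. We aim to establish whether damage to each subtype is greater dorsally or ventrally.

Halves will be defined at the midpoint of the retinal arc. The nerve head lies ventral of that point, and the narrow band of rod and red/green cone damage can fall largely between the two. A split at the nerve would score that stretch as dorsal and could reverse our conclusion, even after normalizing for the length of each side.

1. We will trace each section from the ventral margin to the dorsal margin to obtain its length, L, and divide it at L/2. The nerve's position will be recorded for reference.

2. For each subtype, we will record the ventral lesion border, a, and the dorsal border, b, as distances along the trace. UV cone loss has sharp edges. Because rod loss is graded, its borders will enclose the region where rhodopsin signal is reduced by at least 50% relative to matching positions in controls. Cone criteria will also be fixed before scoring.

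3. Ventral extent will be max(0, min(b, L/2) − a), and dorsal extent will be max(0, b − max(a, L/2)). Each will be reported as a percentage of L/2.

4. We will repeat this at all three matched levels and compare halves within each fish. Subtypes will remain separate because their lesions may extend in opposite directions.

5. To assess severity, which extent does not capture, we will count cells in windows centered 150, 450 and 750 µm to either side of the midpoint in exposed and control eyes.

6. We will plot the borders, midpoint and nerve on one axis and report the damage between the two landmarks, allowing comparison with work divided at the nerve.

7. We will estimate tracing error by retracing, shift the midpoint that far in each direction, and recalculate. Any asymmetry that changes sign will be reported as unresolved.

Conclusions will apply to this pigmentation, lamp, exposure and time point. Lesion position alone will not be taken as evidence of intrinsic susceptibility.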